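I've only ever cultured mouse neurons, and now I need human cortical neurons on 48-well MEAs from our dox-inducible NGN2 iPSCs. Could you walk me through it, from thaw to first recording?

I'd pattern for six days, induce for two, then replate onto MEAs and add astrocytes. Patterning comes first because NGN2 alone gives mixed regional identity. Expect slower maturation than mouse cultures, with spikes two to three weeks after replating and network bursts at four to seven.

- Thaw onto Matrigel in mTeSR Plus with 10 µM Y-27632 overnight. Feed daily, passage twice at 70 to 80% confluence, and check mycoplasma and karyotype.
- On day -1, dissociate with Accutase and seed about 300,000 cells per well of a coated six-well plate with Y-27632.
- From day 0, feed daily with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, in E6 for one day, then N2B27 without vitamin A.
- On day 6, wash and switch to N2B27 with 2 µg/mL dox, changing daily. If your construct allows, select on day 7 with puromycin, typically 1 µg/mL.
- On day 7, coat MEAs with 0.1% PEI in borate buffer for an hour. Rinse four times with water, since residual PEI is toxic, and dry overnight.
- On day 8, dissociate with Accutase and spot 50,000 live cells over the electrodes in 5 to 10 µL containing 20 µg/mL laminin. After an hour in the incubator, gently add 300 µL Neurobasal with B27 without vitamin A, GlutaMAX, dox and 10 ng/mL each of BDNF and NT-3. Include Y-27632 overnight and 500 nM of the Notch inhibitor RO4929097 for five days. Avoid Neurobasal Plus/B27 Plus this week, as it can push young neurons toward a posterior identity.
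- Around day 10, add 25,000 rodent astrocytes per well to support synapse formation. If dividing cells take over, give 1 to 2 µM Ara-C for 48 hours.
- From day 12, change half the medium three times weekly, moving to similarly supplemented Plus medium or BrainPhys from day 15. Stop dox around day 20.
- From day 22, record for ten minutes at 37°C and 5% CO2 after ten minutes of settling, always about 24 hours after feeding.

Drying spots are an easy way to lose your first plate, so fill the humidity reservoirs and practise spotting on ordinary plastic. Keep parallel coverslips for MAP2 and synapsin staining, plus FOXG1 and TBR1, since firing won't confirm identity.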